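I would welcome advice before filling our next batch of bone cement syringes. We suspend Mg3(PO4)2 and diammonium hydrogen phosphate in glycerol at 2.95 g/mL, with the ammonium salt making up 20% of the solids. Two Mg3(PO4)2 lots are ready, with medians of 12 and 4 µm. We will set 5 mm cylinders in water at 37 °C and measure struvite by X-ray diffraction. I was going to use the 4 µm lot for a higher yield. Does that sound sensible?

Make the 12 µm lot your base. In a water-free premix, the 4 µm lot is unlikely to react further and may yield hardly any struvite. It favours dittarmite, the monohydrate, over struvite, the hexahydrate, apparently by hindering incoming water. A 5 mm cylinder is not safely exempt.

Prepare a coarse-only paste and a 3:1 coarse-to-fine paste at your present proportions. Compare their plateau forces in the final syringe, since both may empty completely. The mixture should be considerably easier to push, whereas fines alone can be harder. Keep only as much fine material as handling demands.

Refine the diffraction patterns by the Rietveld method on days three and seven, including struvite, dittmarite, newberyite and Mg3(PO4)2. Divide weight fractions by molar masses, then compute P/(P + 3R), where P totals the three products and R is the unreacted powder. That gives magnesium conversion undistorted by bound water.

This guidance rests on few formulations, so run replicates, and test some syringes again after several weeks on the shelf.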